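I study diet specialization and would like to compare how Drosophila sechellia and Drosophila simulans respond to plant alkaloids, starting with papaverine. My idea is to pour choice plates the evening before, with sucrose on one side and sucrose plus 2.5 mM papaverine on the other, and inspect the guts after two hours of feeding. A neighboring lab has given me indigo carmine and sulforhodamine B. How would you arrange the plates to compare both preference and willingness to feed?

A gut score depends on two things: the fly must swallow the food, and its dye must still show when you look. Papaverine makes indigo carmine less visible with time. With that mixture, flies eating only the alkaloid can pass for nonfeeders, and those eating both foods can pass for plain-sucrose feeders. A tolerant species could thus seem both averse and reluctant to eat.

For both species, put sulforhodamine B (0.5 mg/mL) in the papaverine side and indigo carmine (0.25 mg/mL) in the plain side. Alternate left and right, but skip the usual dye swap, which would bias half your plates. Give each species its own red-versus-blue sucrose control, since their dye preferences may differ.

Compare (red − blue)/(red + blue + purple) using plates with at least 50% colored flies, and report the colored fraction separately.

The fading has only been described qualitatively, so its extent overnight is unknown. Hold samples of each dye with and without papaverine through your whole schedule and compare them. Also feed each dyed food alone to each species and dissect the guts to confirm detection.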